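Atomic force microscopy is meant to show where a protein's parts lie. On septin filaments purified from bacteria, it reveals evenly spaced lumps that look like domains. They are probably bacterial lipid, clinging at evenly spaced binding sites. A contour can have several origins, and if you credit them all to your favourite structure, you find too much of it.

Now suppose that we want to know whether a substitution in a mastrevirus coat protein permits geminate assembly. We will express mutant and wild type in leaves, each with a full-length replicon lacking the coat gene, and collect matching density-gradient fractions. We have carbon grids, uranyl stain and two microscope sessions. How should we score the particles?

Our tempting contour is the pair. Two separate round shells can imitate a geminate, much as lipid may imitate a domain, and counting them would hide a defect. Chemistry can test for lipid, but it won't help us, because both kinds of pair are protein and DNA.

With full-length DNA, begomovirus proteins that cannot form the geminate interface can still give plentiful doubles that band normally. For our mastrevirus mutant that is a suspicion, which the junctions should settle. So code the grids, and accept only pairs divided by a straight line across their whole width. Two rounded edges mean a double. Set unclear particles aside, and compare mutant with wild type on geminates as a fraction of geminates, doubles and singles together.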